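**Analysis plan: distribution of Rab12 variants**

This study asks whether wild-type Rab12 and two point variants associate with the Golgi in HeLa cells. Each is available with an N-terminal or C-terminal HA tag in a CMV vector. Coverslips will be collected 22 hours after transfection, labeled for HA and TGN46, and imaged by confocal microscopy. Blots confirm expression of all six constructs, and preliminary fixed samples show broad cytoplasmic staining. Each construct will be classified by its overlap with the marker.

**Primary material.** Classification will use cells depleted of cytosol before fixation. In directly fixed cells, surplus soluble Rab12 can mask Golgi association in both tag orientations, and subsequent permeabilization cannot release it. Diffuse staining in such samples will therefore not count as a negative result.

**Preparation.** All pipetting will be gentle. Buffer A consists of 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate, and will be chilled at both 1× and 5× strength.

1. Living cells will receive two washes in 1× A.
2. Plasma membranes will be opened on ice for 5 minutes with 40 µg/mL digitonin in 1× A.
3. Coverslips will pass through a 1× wash, 5 minutes in 5× A, and another 1× wash.
4. Fixation in 4% paraformaldehyde will follow for 15 minutes.
5. After PBS washing and 30 minutes in blocking solution (PBS, 2.5% fetal bovine serum, 0.1% Triton X-100, 0.2 M glycine), both antigens will be labeled.

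**Acceptance criteria.** Support for this procedure is qualitative, and outcomes differ between laboratories, so the operator must validate each batch. Haze must fall relative to unextracted coverslips, soluble GFP must leave the cytoplasm, TGN46 morphology must be preserved, and untransfected cells must lack HA signal. Digitonin exposure will be increased for retained GFP and decreased for detachment or deformation. Complete loss of HA will prompt a repeat with 1× A replacing the high-salt incubation.

**Scoring and interpretation.** A reader unaware of construct identity will score whether HA follows the TGN46 ribbon. Positive calls will be reported as extraction-resistant Golgi association. Negative calls will leave weak binding possible. We will not infer live-cell bound fractions, absence from other compartments, or normal prenylation from these images.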